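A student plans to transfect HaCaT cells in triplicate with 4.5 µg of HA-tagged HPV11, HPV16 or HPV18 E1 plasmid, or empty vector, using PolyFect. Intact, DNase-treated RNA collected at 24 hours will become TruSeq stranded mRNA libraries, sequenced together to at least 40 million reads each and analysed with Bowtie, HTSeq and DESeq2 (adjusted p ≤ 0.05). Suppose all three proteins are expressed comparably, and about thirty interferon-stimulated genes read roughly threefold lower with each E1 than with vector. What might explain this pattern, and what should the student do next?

The likeliest explanation is that all three E1 proteins dampen interferon signalling, whether basal or triggered by the transfected DNA. The student should confirm the decrease and then locate the affected step.

Could library preparation, alignment or having only three replicates create the pattern? The samples are processed alike and sequenced together, so mapping and preparation biases largely cancel for each gene. Triplicates at 40 million reads are normally ample for threefold changes, and random false calls would not cluster in one pathway and one direction. The lower mRNA levels can be taken as real, and their appearance with both low-risk HPV11 and high-risk HPV16 and HPV18 suggests a conserved E1 activity.

Next, measure several of the genes, such as IFIT1, MX1 and OAS1, by RT-qPCR in fresh transfections. Then challenge E1 and vector cells with poly(I:C) or interferon-β, measuring IFNB1, the target genes and STAT1 phosphorylation. A weakened response to poly(I:C) alone would point to sensing or interferon production, whereas a weakened response to added interferon would place a block at or below its receptor.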